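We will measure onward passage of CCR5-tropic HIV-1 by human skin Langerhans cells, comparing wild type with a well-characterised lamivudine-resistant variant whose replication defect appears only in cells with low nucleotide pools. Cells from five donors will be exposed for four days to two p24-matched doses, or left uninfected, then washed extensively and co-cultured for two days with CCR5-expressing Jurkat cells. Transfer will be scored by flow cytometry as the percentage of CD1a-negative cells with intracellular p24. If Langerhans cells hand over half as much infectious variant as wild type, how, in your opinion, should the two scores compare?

Following the virus from the Langerhans cells, any defect in their low-nucleotide environment is already included in the halved handover. Washing removes free inoculum, and the remaining virus must enter Jurkat cells, reverse transcribe and produce p24. Could the variant fall further behind there? That would require a substantial disadvantage per cycle, because two days allow only one or two rounds. Jurkat cells divide rapidly and have abundant nucleotides, so this particular defect should not appear.

At the counting step, infected Langerhans cells and their conjugates with Jurkat cells are excluded as CD1a-positive. That loses some recipients, but probably a similar fraction for both viruses. Passively bound p24 should contribute little beside the bright signal of productive infection.

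Saturation could compress the difference, but only if a large share of the targets became infected. That is unlikely after a brief co-culture with Langerhans cells, and your two doses provide a check.

I would expect the variant to score about half the wild-type value within each donor and dose, after subtracting the uninfected background, for example 2% against 4%. That ratio would fairly reflect transfer, although it would not distinguish poorer infection of Langerhans cells from poorer release.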